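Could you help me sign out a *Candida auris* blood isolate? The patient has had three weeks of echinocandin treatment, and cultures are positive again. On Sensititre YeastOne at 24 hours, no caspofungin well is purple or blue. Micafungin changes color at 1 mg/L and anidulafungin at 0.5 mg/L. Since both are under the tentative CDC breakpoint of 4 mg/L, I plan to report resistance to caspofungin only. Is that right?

Hold that interpretation, because this isolate may have resistance affecting the whole class.

First, reread caspofungin. An unbroken pink row can come from a mutant or from a wild type that is inhibited but still metabolizing. Put the plate over a magnifying mirror, disregard the dye, and find the first well where growth falls by about 50% against the drug-free control. Report off-scale only if that never happens, and label the result as read by growth. This is subjective and off-label, so it needs local validation.

Second, keep your color endpoints for the other two drugs. They matter most here. Both exceed 0.25 mg/L, which should raise suspicion of an *FKS1* mutation whatever caspofungin shows. On this panel, the 4 mg/L breakpoint can miss roughly a third to half of mutants.

Third, request *FKS1* sequencing and reference microdilution, and tell the treating team today that resistance is suspected. The 0.25 mg/L value comes from limited data and has not been tied to patient outcomes, so use it only to trigger confirmation.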